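Dear student,

A reference that changes can invent an effect. Shine ultraviolet light repeatedly on one side of a mouse's ear, and deep pigment rises there while falling, nobody knows why, on the other. Using the shaded side as your control exaggerates the tanning.

Likewise, splicing analyses subtract a whole gene's expression change from that of each segment, or exon. When the software overstates the gene's rise, ordinary exons look skipped. Both comparisons blame the target for the reference's behaviour.

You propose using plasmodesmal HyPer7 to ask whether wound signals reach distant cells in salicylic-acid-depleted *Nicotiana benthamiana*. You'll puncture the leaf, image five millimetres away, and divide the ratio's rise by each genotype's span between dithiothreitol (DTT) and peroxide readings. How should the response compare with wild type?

Your divisor could itself depend on genotype, and a shrinking divisor magnifies everything above it. That span is your shaded side, or your gene estimate. If its lower end climbs, identical wound responses will look stronger in depleted plants.

Expect that bias, because DTT can oxidise HyPer7 in this background, probably by eliciting peroxide. Test 10 mM DTT against mock at three minutes in each genotype. Unless the ratio drops, take your minimum from plasmodesmata-targeted ascorbate peroxidase alone, validated against tissue without it. Keep that enzyme out of the leaves used for wounding and maxima. If no floor holds and maxima are similar, use wild-type endpoints throughout and state that you did.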